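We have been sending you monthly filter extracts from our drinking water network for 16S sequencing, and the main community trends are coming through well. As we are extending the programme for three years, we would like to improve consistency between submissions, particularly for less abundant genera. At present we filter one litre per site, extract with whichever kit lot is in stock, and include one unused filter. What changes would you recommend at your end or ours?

The most useful change would be to standardise the extraction and strengthen the controls. Drinking water yields little DNA, so reagent contaminants and chance sampling affect rare genera long before they disturb the main trends.

At your end, reserve one kit lot for as long as its shelf life allows, and record lot numbers for kits and filters. At each changeover, extract halves of a few filters with both lots. Keep the unused filter, and add an extraction blank per batch and a field blank of sterile, DNA-free water passed through your equipment. Together, these show where contamination enters.

Where yields are low, increase the volume to 2 to 5 litres through the same 0.22 µm membrane type, recording the amount filtered. Standardise flushing time, quench chlorine with sodium thiosulphate, filter the same day and freeze promptly, ideally at -80 °C. Duplicate filters from two or three rotating sites each month will show how much variation is technical.

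At our end, we should fix the primers, polymerase, cycle number and target depth, with around 50,000 reads per sample as a starting point. Each run should include a diluted mock community, a PCR blank and a single-use aliquot of pooled DNA from your network to reveal drift. Adding 16S qPCR would identify samples too close to the blanks for rare genera to be trusted. We should also reanalyse the accumulated data with one pipeline and database version.

Please avoid deleting every genus found in a blank, since Sphingomonas, Methylobacterium and Ralstonia are both common contaminants and real water residents. They are better assessed batch by batch against bacterial load. Equally, trace contaminants enter PCRs by chance and can miss the blanks. For each lot, we should split a blank into five PCRs. If these share a dominant contaminant that is not also a network resident, its abundance in each sample gives a yardstick: accept genera above it, omit those below about a fifth of it (a starting value), and call those between likely only if absent from all blanks. Otherwise, weak samples need replicate PCRs. If a particular rare genus matters operationally, targeted qPCR will track it more reliably.

Before switching, run the old and new procedures side by side for two or three months. That will keep your existing results comparable and let us set a reporting threshold from the split blanks and the agreement between duplicates.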